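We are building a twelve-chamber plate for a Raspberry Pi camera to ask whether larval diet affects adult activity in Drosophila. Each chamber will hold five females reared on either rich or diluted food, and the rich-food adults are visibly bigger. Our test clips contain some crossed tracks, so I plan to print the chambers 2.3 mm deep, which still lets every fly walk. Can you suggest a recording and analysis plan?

Print them 3 mm deep. A low lid alters walking well before it prevents it, and probably affects larger flies more. At 2.3 mm, an apparent diet effect could partly be a difference in headroom.

Crossed tracks matter little if you keep one diet per chamber and use each chamber's average as one observation. Verify that by fixing identities in a few clips.

Support for 3 mm is limited to one strain, so check it if your rich-food females are unusually large:

1. Film independent groups from each diet at 3 mm and at a greater depth, such as 3.5 mm, with five flies and even visible light throughout. Watch for parallax in the outer chambers.

2. Score edge and centre separately, as overall averages can hide changes.

3. For each diet and metric, calculate d = (shallower mean − deeper mean) / the larger standard deviation.

4. Regress rich-food d on diluted-food d across locomotor metrics. A slope far from one suggests unequal sensitivity.

5. Inspect d too, reading 0.2 as small and 0.8 as large. Keep 3 mm if both diets barely shift.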